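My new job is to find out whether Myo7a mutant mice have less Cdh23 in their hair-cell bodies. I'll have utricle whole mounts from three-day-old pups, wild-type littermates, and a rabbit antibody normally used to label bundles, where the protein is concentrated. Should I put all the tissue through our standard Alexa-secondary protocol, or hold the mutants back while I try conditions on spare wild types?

The protocol owes its reputation to the richest part of the cell, and I'm being asked about a poor one. If normal levels there are already too low to register, subnormal levels will look identical. I could get handsome bundles, two sets of dark cell bodies and a false negative.

In zebrafish, conjugated secondaries can miss cell-body Cdh23 even in wild type, and tyramide amplification uncovers it. For mouse that's only a suspicion, so the wild types go first. I'll compare Alexa detection with biotinylated secondary at 1:250, followed by avidin-biotin-peroxidase and 1:50 fluorescent tyramide for about 20 minutes. No-primary and Cdh23-deficient tissue will tell me whether any cytoplasmic signal is real. If Alexa shows the pool clearly, I'll keep it. If only tyramide does, I'll amplify both genotypes identically and report a relative difference.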